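A hasty reader of neutron scattering fits would conclude that sugar surfactants make unusually sharp boundaries between oil and water. But the model allows only one blurred step at the boundary. The bulky sugar groups probably add another layer, which the fit accommodates by lowering the roughness and raising the area.

In general, when part of a model is imposed, its faults reappear as properties of the sample.

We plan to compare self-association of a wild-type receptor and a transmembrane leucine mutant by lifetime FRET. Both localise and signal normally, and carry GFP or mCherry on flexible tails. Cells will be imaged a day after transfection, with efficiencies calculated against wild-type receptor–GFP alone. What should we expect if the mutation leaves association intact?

Equal efficiencies will follow only if an untested constant suits both receptors; otherwise the estimate must absorb the mismatch. The wild-type baseline corresponds to the single step, and efficiency to the roughness. A longer true baseline would make the mutant seem less associated, and a shorter one more so. Against a 2.4 ns reference, real quenching from 2.8 to 2.4 ns disappears entirely.

Shifts that large can accompany a mutation far from the tag, even in a normally functioning receptor. Their cause is unknown, so the outcome cannot be promised. Unlike the suspected sugar layer, however, the baseline is easily measured. Image donor-only cells for both receptors in every session, with identical settings and membrane selection. Then calculate E = 1 − τDA/τD from amplitude-weighted lifetimes, giving each receptor its own τD.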